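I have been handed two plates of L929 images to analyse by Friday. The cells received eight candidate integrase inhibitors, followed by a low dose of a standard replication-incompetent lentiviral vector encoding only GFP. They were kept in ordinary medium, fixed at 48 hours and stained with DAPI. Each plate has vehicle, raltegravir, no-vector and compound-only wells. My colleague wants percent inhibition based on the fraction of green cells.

The vector encodes only GFP and cannot replicate. Cells that receive it make no viral fusion protein and undergo no lytic infection, which settles how I should score them.

I would distrust a GFP gate with something like mouse hepatitis virus in these same cells. There, infected cells fuse, die and lose fluorescence, leaving attached syncytia whose nuclei get called uninfected. I would then have to find those syncytia as clusters in DAPI. Nothing on these plates drives that process. Transduced cells should remain separate and still be green at 48 hours, so the fraction my colleague asked for is the right measure, and I will go ahead with it.

1. I will segment nuclei in DAPI and look over a few outlines from each plate to confirm that touching neighbours are separated.
2. I will measure background-corrected GFP in each nucleus and a narrow ring around it.
3. I will set the positive threshold from the no-vector wells and hold it constant across that plate.
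4. For each well, I will divide green cells by total nuclei. I will also record nuclei per imaged area.
5. I will calculate percent inhibition as 100 × (vehicle − treated)/(vehicle − no-vector), using the mean control fractions from the same plate.
6. I will summarise the replicate wells and show their spread.

The usual controls still need a look. Raltegravir should bring the green fraction well down while leaving cell number near the vehicle level. The compound-only wells will tell me whether any candidate fluoresces by itself or kills cells. If one lowers both the green fraction and the nuclear count, I will flag possible toxicity before calling it an inhibitor.

Friday's table will give the green fraction, percent inhibition and cell number for each compound, with a representative image beside it.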